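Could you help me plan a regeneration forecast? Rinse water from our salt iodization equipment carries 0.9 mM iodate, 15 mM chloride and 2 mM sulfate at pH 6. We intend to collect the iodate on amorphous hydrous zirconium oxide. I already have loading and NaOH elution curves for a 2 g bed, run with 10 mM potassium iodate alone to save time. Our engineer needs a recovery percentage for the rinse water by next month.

Your rinse water contains sulfate, whereas your test solution had none and was about ten times richer in iodate. Concentrated pure loading leaves iodate that NaOH cannot remove, but feeds like yours usually leave very little. Sulfate may occupy the sites responsible, though the mechanism is unsettled. Scaling your existing residue by uptake or by bed mass would therefore make the forecast too pessimistic.

Provisionally tell your engineer to expect a smaller loading that comes off almost entirely, then verify it.

1. Feed a new bed real rinse water at pH 6 until effluent iodate levels off at 0.9 mM. A chloride-only imitation will not compete strongly enough.
2. Total (feed concentration − effluent concentration) × fraction volume, retaining negative terms from any overshoot.
3. Rinse briefly and collect 0.1 M NaOH eluate until iodate is negligible. Divide the amount collected by that total, and confirm any shortfall by measuring iodine on the solid.
4. Rinse, recondition with 0.1 M HCl until effluent pH matches the inlet, and repeat several times. List cycle one separately because it may recover less.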